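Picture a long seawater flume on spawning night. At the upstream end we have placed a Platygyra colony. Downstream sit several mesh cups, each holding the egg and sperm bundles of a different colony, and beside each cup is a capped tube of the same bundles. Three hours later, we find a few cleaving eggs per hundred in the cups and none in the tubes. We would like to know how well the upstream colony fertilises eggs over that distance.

You may want to say a few percent, but the answer could be zero. This coral can fertilise itself, and every cup came with its own sperm. What about the blank tubes? They cannot rule that out. Colonies may differ in how readily they self, and the barrier seems to relax with age, so selfing can be barely detectable at three hours and obvious at six. You have to genotype the offspring.

Here is the procedure. First, keep each mother's eggs apart, take tissue from every adult involved, and record when each spawned, since mates must overlap.

Second, keep those paired tubes, and add washed, sperm-free eggs to test for parthenogenesis.

Third, score everything at three and six hours, noting the stage. First cleavage takes one to two hours, so a two-cell embryo at six hours was fertilised at four or five. If its cup was already in sperm-free seawater by then, suspect selfing. The evidence for this delay is slim, so look for it yourselves.

Fourth, pick out embryos by the four-cell stage, before they become fragile, and rear them for about 36 hours. Genotype them and the adults at several hundred filtered SNPs.

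Fifth, and this is crucial, list the mother as a possible father. Allow for selfing, typing errors and unsampled sires, compare CERVUS with COLONY, and test both on known crosses.

Sixth, inspect the alleles. An outcrossed larva has some its mother lacks. A selfed larva has only hers and keeps about half her heterozygous loci, whereas a mitotic clone keeps nearly all. Sperm-triggered meiotic parthenogenesis remains hard to exclude.

Finally, multiply total fertilisation by the outcrossed fraction, checking that the upstream colony is the sire. With no outcrossed larvae among n, that fraction's 95% ceiling is about 3/n, optimistically so with few mothers. And without genotypes? Call your count an upper bound, and say it might all be selfing.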